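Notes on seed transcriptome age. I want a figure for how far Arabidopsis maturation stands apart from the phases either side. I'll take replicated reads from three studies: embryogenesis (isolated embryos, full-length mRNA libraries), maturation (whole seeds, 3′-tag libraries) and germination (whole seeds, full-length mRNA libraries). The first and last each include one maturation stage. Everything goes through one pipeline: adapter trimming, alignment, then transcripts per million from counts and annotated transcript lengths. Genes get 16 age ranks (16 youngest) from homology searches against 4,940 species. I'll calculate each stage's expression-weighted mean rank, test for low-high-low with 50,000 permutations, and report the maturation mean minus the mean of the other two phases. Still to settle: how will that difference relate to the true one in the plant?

Phase is nearly confounded with study. That matters for a mean over thousands of genes if a study's bias tracks gene age, and here one does. Full-length libraries yield reads roughly in proportion to abundance times length, so dividing by length is appropriate. The 3′-tag counts already approximate abundance, so the same division gives a 0.5 kb transcript four times the weight of an equally abundant 2 kb one. Young genes tend to be shorter, so the index rises artificially in the maturation study. Permutations won't remove that bias and could declare it significant.

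I'll use counts per million for the tag libraries, keeping length correction for the others. The two full-length maturation stages provide within-study contrasts and, where stages match, a check on remaining offsets. Those include tissue, since whole seeds add endosperm and seed coat to the embryo.

As planned, the difference will very probably overstate how much younger maturation is, and could produce a peak where none exists. I'll report it after correcting the normalisation and checking those contrasts.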